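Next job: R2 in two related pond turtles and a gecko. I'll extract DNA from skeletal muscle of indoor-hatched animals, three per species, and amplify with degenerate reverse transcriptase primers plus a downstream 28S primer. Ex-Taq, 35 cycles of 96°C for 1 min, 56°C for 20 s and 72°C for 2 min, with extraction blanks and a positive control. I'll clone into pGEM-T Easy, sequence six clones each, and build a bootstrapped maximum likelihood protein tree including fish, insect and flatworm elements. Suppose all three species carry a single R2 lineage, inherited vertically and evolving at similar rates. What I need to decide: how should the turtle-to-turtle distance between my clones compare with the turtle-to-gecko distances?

Let's draw the host tree first. The two pond turtles join at a shallow node, roughly millions to a few tens of millions of years ago, while their line split from the gecko's roughly 250–280 million years ago. With one vertically inherited R2 lineage evolving at similar rates, we get the same shape for the elements. What we need to check is whether the clones will represent those elements.

Could we be amplifying R2 from a fluke? Pond turtles can carry them, and degenerate primers paired with a conserved 28S primer could accept their DNA, which extraction blanks would not reveal. But flukes generally require exposure to infected snails or other intermediate hosts, and we are sampling skeletal muscle from indoor-hatched animals. Any trace of parasite DNA would also have to outcompete the host's own R2 across several individuals. That is unlikely, and the flatworm sequences in our tree give us a check.

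Could PCR errors or decayed copies blur the distances? After 35 Ex-Taq cycles, we might see roughly one to a few errors per kilobase in a clone. We would need differences of many percent to disturb this comparison. An old, disabled copy could give an occasional long branch, but it should stand out from the other clones, often with stops or frameshifts.

So we expect the turtle-to-turtle distance to be much smaller than either turtle-to-gecko distance, with the two turtle-to-gecko distances about equal. The turtle clones should group together, possibly intermingling if the species are very close, with the gecko clones outside them. We shouldn't demand exact proportionality to divergence times, because repeated substitutions compress the deeper distances, but the plan should recover that ordering.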